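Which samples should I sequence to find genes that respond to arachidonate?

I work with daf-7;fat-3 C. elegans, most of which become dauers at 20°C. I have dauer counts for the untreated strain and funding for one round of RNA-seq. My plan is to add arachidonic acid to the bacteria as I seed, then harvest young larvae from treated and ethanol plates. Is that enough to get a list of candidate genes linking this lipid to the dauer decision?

Change the supplement to methyl arachidonate before collecting anything. Added at seeding, 50 µM of the ester reduces dauer formation in this strain, whereas the free acid can leave it unchanged. You could spend your budget comparing two effectively untreated groups. Sodium arachidonate may have the same weakness, since it gives the same species in buffer.

Prepare the ester at 31.9 mg/mL in ethanol, which is 100 mM. For every 10 mL of agar, put 5 µL into the bacteria and seed immediately. Match the ethanol in controls, and keep cholesterol at 13 µM because a large excess partly rescues by itself.

Alongside each biological replicate, set up sister plates with 80–100 eggs and score dauers after 72 hours at 20°C. Sequence stage-matched ester and vehicle samples once those plates confirm rescue, which may be partial. Support for the ester covers few conditions, so include the free acid in a pilot if you want to check the difference yourself.

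When interpreting your list, remember that ester feeding also restores 2-arachidonoylglycerol and anandamide. Your genes may be responding to those products.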